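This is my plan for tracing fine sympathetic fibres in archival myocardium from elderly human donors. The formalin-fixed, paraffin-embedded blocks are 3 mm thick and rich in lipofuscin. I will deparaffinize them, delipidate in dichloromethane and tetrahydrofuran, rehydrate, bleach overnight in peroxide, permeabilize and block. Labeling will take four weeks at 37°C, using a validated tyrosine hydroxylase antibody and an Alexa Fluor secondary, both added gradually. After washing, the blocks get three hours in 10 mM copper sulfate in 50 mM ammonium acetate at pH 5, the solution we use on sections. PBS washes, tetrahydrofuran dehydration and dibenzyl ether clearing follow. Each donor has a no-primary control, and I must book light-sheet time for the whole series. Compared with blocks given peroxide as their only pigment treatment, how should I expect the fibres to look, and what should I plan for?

Fine sympathetic fibres carry little fluorophore, so I have to weigh any loss of background against loss of signal. The overnight peroxide cannot bleach a dye added weeks later, and it will be long gone before the copper arrives. Antibody penetration is a concern in 3 mm of archival muscle, but delipidation and four weeks of gradual labeling address it, and it affects both treatments equally. Alexa Fluor dyes generally tolerate the clearing solvents well.

The copper comes after labeling, however, and it can dim the label as well as the lipofuscin. On a thin section, that compromise is controlled by a short, even exposure and a quick rinse. In my blocks, diffusion over 1.5 mm takes on the order of hours, and binding to tissue slows it further. The outer fibres will therefore receive the full three hours while the centre receives less. Copper will also leave slowly, and moving straight into PBS could precipitate copper phosphate inside the tissue. Such deposits would simply rinse off much of a section's surface, but within a block they could remain and scatter the light sheet.

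I would then see less pigment but weaker fibres, with thick bundles surviving and the finest branches becoming broken or invisible. Because the effect could vary with depth, it might resemble a real pattern of sparse innervation. My no-primary controls would look reassuringly dark, since they contain no labeled fibres to lose. Peroxide alone will probably leave more lipofuscin, but granules can often be separated from continuous fibres by shape and broad emission, whereas a lost fibre cannot be recovered.

I therefore expect dimmer fibres after copper, with no assurance of better tracing, though results differ between labs and I am unsure how large the loss will be. I will plan the series around peroxide alone and first book one short session to compare halves of a labeled, pigment-rich block at identical settings. The copper half will be rinsed in acetate buffer before and after treatment. I will add copper to the series only if it improves fine-fibre continuity throughout the depth.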